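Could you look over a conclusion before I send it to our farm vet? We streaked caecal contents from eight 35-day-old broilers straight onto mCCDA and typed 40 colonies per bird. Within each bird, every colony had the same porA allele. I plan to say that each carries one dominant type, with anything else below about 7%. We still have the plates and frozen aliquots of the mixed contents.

Please hold that conclusion. Your 7% applies only to pickable colonies. An equally abundant type can grow on the same plate and go unpicked, and your type could be a minority. Further picks would share that bias.

Harvest each entire plate, including confluent growth. Extract DNA from this and from the bead-beaten aliquot, and dilute tenfold initially. Amplify the porA short variable region in triplicate with a high-fidelity enzyme, alongside blanks and a known mixture, then sequence deeply.

Call exact variants, allowing length differences, and remove chimeras, stop-codon sequences and variants totalling ten reads or fewer. Once rarefaction curves plateau, equalise depth. Judge dominance from the direct reads, allowing for possible PCR bias, and use the sweeps to see what grew.

The evidence for this problem covers few flocks, so check yours. Fair picking misses a type at frequency p with probability (1 − p)^40, and a tiny value for a missed type signals systematic disagreement.

Meanwhile, tell the vet that one type was detected among 40 colonies per bird and that others, even abundant ones, cannot be excluded.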